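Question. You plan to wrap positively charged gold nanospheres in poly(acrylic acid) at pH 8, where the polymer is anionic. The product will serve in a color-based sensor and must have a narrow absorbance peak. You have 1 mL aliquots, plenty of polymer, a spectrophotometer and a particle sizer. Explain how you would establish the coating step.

Model answer. Wrapping inverts the surface charge, so particles treated at different moments can carry opposite signs and attract. With gradual addition, wrapped gold might bind incoming bare gold, broadening the peak and shifting it toward longer wavelengths. Several slow rates could yield the same spectrum, which might be mistaken for that of properly coated spheres. Such sticking probably occurs in liposome coating, though for gold it must be checked.

Agreement among slow additions cannot show that speed is irrelevant. Add the gold to vigorously stirred excess polymer over three minutes, over four seconds and as a bolus, in replicate. Choose the method that reproducibly keeps size, polydispersity and peak width closest to the bare stock. If aggregation continues, test polymer concentrations in both directions, since too little destabilizes particles and more is not reliably better.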